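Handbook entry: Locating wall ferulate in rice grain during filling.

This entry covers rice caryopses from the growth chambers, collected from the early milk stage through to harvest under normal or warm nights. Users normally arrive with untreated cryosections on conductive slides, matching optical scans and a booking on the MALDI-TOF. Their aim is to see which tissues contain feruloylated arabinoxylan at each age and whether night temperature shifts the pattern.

Each pixel's spectrum comes from oligomers that xylanase frees from the wall. Their sodium adducts appear at m/z = 41.000 + 132.042 × pentoses + 42.011 × acetyls + 176.047 × feruloyls. In heavily acetylated tissue, the M+2 isotopes of 743 and 875 hide the scarce feruloylated ions at 745 and 877, so xylanase alone exaggerates early ferulate. This is known from young wheat and must be checked in rice.

1. Digest one section per age and treatment with xylanase alone. Peaks repeating every 42 Da reveal acetylation. If there are none anywhere, omit the esterase below.
2. Otherwise, digest adjacent sections from every group with GH11 xylanase plus CE6 acetylxylan esterase. This is the decisive step, because it removes the interfering ions. Treating all groups alike matters because deacetylation also enlarges the unmodified oligomer pool.
3. Test each esterase batch beforehand on a feruloylated standard, since ferulate must survive. Alkali is unsuitable because it cleaves both esters.
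4. Apply the enzymes, desalted into water, as a fine mist to limit spreading. Begin with 5 U/mL xylanase at 0.3 µL/mm² for three hours at 40 °C in saturated humidity.
5. Titrate the esterase upward on the youngest sections until the ladders are gone, as these are likely to need the most.
6. Coat all slides equally with xyloglucan heptasaccharide, because young tissue can give many times more signal for the same amount. Then apply DHB with equimolar dimethylaniline, which forms a uniform layer.
7. Accept a map when 743 and 875 are absent and 745 and 877 remain. If some acetylated signal persists, deduct its predicted M+2, about a tenth of the parent, and flag small remainders as doubtful.
8. Report feruloylated-to-nonferuloylated ratios as relative values only, because ionization differs between the classes.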